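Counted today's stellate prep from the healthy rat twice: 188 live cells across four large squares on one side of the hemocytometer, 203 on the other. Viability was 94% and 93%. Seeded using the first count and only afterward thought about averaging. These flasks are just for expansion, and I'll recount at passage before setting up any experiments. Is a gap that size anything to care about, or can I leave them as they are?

You can leave them as they are. When you count about 200 cells, random sampling alone gives a standard deviation of roughly 14 cells, or 7%, so 188 and 203 agree as well as you could expect. The average is 195.5, which means you seeded about 4% more cells than you would have by averaging. That makes no practical difference to expansion flasks, and 93 to 94% viability is good for a primary stellate prep.

Note both counts in your records and change the medium tomorrow as usual. When you recount at passage, mix the suspension just before loading each side and average the two.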